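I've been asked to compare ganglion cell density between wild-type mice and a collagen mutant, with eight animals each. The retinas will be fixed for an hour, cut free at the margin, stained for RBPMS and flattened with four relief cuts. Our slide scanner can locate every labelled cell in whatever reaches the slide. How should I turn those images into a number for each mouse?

What reaches the slide will depend on where the tissue gives way, and that could depend on genotype. Whenever recovery varies with position or toughness, the recovered portion can misrepresent the original. Migration assays have this trouble: cells that cross a membrane and then fall off go uncounted, so a treatment that loosens their grip can seem to stop them moving.

My equivalent of the fallen cells is the rim left in the dish. In rats it's cell-poor, so losing it raises mean density while lowering the total. Mouse density also falls toward the edge, though I don't know how large the error would be. If mutant retinas tear more, I could miss a real deficit. That's only a suspicion until I've compared mount areas and inspected the margins.

I'll compare one shared anatomical region, since each mount's own outline may enclose a different mixture of dense and sparse retina. I'll mark superior before dissecting, close the relief cuts in software, and register the masks at the optic disc. Each mouse's number will be its density within the intersection of all sixteen masks, reported next to its whole-mount density.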